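Dear Ines,

Clean trimers of the synaptic protein gephyrin, mixed in buffer with a shortened form of its partner collybistin, leave a sizing column unaccompanied. Supply brain lipids, or use larger gephyrin assemblies, and a complex appears, probably because gephyrin must first make a contact with itself.

Likewise, a fucose sugar helps one variant of antitrypsin bind elastase, but trimming the sugar chains' tips erases the benefit, although the fucose stays. It probably works by positioning those tips. Both preparations keep the component of interest while losing its support, so binding is underestimated.

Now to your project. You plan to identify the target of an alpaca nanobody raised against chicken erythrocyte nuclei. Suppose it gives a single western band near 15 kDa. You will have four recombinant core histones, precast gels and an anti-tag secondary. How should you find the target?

A purified histone would be your trimer in buffer, and its missing partner the lipid or sugar tip. Tested only singly, the true target could look inert, sending you after modifications.

Even a sharp band on a denaturing blot can represent two polypeptides. A nanobody may bind only H2A–H2B, which probably reunites where the histones overlap on the membrane. So load each histone alone, then H2A plus H2B, H3 plus H4, and all four, at 0.5–1 µg per histone. If a pair reacts and its members don't, confirm by adding soluble partner to singly blotted histones, and by ELISA against singles and assembled complexes.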